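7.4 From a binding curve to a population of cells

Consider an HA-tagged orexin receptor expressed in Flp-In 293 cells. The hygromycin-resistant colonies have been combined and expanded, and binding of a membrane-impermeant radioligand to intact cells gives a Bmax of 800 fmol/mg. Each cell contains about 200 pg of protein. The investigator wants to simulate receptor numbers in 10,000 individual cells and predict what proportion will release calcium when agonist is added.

The average is M = 0.602 × 800 × 200, roughly 96,000 receptors. Placing a narrow bell curve around it would assume something nobody has measured. A common locus and drug resistance do not make a pool behave like a clone: some receptors express evenly, while others span undetectable to very high levels. If half these cells were negative, the remainder would average about 193,000, and the bell curve would predict too many potential responders with too few receptors each.

Obtain the shape by staining chilled live cells for HA, with parental cells setting the cytometer threshold. Resample the background-corrected intensities after scaling their mean to M.

Lacking those data, run narrow and broad populations side by side. Give a fraction f of 0, 0.25 or 0.5 no receptors. Draw the rest lognormally, with coefficient of variation c between 0.35 and 1.5, using σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. These settings are exploratory, since no typical spread is established. If they lead to different conclusions about calcium release, staining is required.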